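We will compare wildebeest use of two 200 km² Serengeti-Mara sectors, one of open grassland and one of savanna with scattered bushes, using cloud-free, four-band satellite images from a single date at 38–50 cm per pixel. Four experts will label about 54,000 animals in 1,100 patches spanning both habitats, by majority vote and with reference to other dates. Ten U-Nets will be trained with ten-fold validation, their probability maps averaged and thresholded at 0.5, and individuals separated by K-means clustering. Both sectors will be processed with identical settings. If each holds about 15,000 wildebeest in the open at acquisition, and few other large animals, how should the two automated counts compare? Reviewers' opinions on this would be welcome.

If the counts came out wrongly different despite good validation, the likeliest cause would be background poorly represented in the labelled patches. Bushes, termite mounds and shadows can resemble an animal a few pixels long, and the detector sees only one date. Averaging ten networks would not remove a mistake that they all share.

The true density is 75 animals per km², so a 20% excess in the savanna would require about 15 additional false detections per km². That is conceivable for a simple dark-spot detector. Here, however, training includes both habitats, and reference to other dates lets the experts leave stationary objects as background. The networks therefore receive many negative examples and can learn from spectral differences, shape and herd context. Widespread confusion would also depress precision in held-out savanna patches. To escape notice, it would have to occur mainly in terrain unlike those patches, which is possible locally but unlikely to dominate the sector.

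Clustering could also undercount tightly packed animals. A 20% gap would require substantially different crowding between sectors, and nothing given suggests that. Concealment by canopy does not apply, since the stated animals are in the open.

The two counts should therefore be similar, each near 15,000, with differences of roughly 10–15% unsurprising and perhaps slightly more false detections in the savanna. Reporting precision and recall by habitat and inspecting random tiles away from herds would establish the actual margin. A small gap should not be read as habitat preference.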